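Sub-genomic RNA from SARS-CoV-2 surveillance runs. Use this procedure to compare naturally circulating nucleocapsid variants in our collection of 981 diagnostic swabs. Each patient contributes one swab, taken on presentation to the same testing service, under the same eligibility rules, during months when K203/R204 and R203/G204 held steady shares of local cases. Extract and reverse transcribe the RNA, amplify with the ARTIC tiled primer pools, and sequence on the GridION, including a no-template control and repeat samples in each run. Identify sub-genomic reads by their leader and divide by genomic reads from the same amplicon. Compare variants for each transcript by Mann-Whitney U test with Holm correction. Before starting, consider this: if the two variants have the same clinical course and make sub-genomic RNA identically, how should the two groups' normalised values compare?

Let's ask what we are borrowing. ARTIC was built to recover genome sequences, where uneven amplification is tolerable. Using it to count transcripts in swabs relies on something extra: the distortions must be alike in the groups we compare. Sub-genomic and genomic products differ in length and in one primer, so our ratio is a relative index. Both variants get the same treatment, however, and dividing by the local genomic reads removes much of the variation in input and amplicon yield.

Could the variant sequence itself break that symmetry? A mismatch under a relevant primer could. The defining change, though, is three adjacent bases at 28,881-28,883, several hundred bases downstream of the N leader junction and outside the amplicon used to count that transcript. We can check linked mutations against our primer version using the same reads, but nothing given suggests a mismatch. The K203/R204 sequence does resemble a transcription-regulating site, but any additional transcript would be a real difference in production, which our supposition excludes.

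Then we have timing. Unlike a synchronised culture, swabs catch infections at different stages, and the ratio can change with stage, viral load and RNA decay. To create a variant effect, one group would have to be sampled systematically earlier or handled differently. That could happen if one variant were replacing the other, since a growing epidemic is enriched for recent infections, or if testing routes differed. Here the shares are steady, the service and eligibility rules are shared, and the clinical course is the same. Timing therefore widens both distributions without appreciably shifting one against the other.

We should expect broad, overlapping distributions with similar medians for each transcript, and no significant differences after Holm correction, apart from a false-positive chance of at most about 5% across the set at the usual threshold. The comparison is sound as planned.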